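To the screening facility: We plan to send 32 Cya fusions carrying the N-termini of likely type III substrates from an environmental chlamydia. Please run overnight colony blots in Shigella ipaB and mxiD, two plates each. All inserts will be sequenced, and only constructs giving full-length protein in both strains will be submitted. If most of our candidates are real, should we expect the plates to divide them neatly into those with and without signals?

Thanks for the details. The usual fear is that foreign fusions won't be made, but your protein check disposes of that. What concerns me is asking one readout both to confirm and to exclude. Being good at the first doesn't make a method good at the second, because real activity may fail to register under its conditions.

Here, a halo confined to ipaB establishes a signal, but some well-expressed, secretable fusions give none, and we don't know why. Expect an undercount. With a list as promising as yours, plates could miss around a third of the detectable signals, although that estimate rests on little evidence.

Please budget for a liquid assay on everything the plates don't call positive, including complete blanks. We would harvest both strains in exponential growth and probe for Cya in pellets and in supernatants concentrated about 25-fold. Every blot would be reprobed for cAMP receptor protein, to exclude lysis, and IpaD, to confirm that the ipaB transformant secretes.

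Concentration can bring up a faint band from a very abundant fusion, and that alone won't earn a positive call. We will report a signal when a clear proportion of the total is released by ipaB and not mxiD, using known secreted and non-secreted fusions for comparison.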